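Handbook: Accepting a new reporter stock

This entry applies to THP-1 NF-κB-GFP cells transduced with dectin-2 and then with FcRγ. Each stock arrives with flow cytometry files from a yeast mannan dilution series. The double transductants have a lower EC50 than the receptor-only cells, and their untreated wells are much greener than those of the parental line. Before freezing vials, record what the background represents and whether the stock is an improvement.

Every well contains mammalian glycans that dectin-2 can bind, so this background is more likely recognition than spontaneous firing.

1. Keep separate flasks in plain medium, 25 mM mannose and 25 mM nonbinding galactose for two days, allowing existing GFP to clear.
2. Mock-stimulate for 16 hours and measure. A drop with mannose alone supports recognition, provided dectin-1 signaling is spared.
3. Record "likely self-recognition", because competition cannot locate the glycans.
4. Compare stocks by capacity, maximizing H(dose) + H(GFP) − H(dose, GFP) over dose probabilities, where H is entropy. A lower EC50 can conceal lost information.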